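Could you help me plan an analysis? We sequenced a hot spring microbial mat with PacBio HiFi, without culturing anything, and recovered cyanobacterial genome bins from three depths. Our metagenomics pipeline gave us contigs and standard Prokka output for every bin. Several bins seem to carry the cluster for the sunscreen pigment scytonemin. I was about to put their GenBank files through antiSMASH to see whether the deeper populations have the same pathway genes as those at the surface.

Start from each bin's contigs instead. Accurate long reads cannot protect you from a loss that happens during annotation. Standard Prokka deletes any coding sequence overlapping one of its RNA predictions, including a weak tRNA call on the reverse strand. antiSMASH does not call genes afresh on annotated contigs, so that deletion could pass for an adaptation to shade.

Here is the plan.

1. For every bin, and any reference genome, run `antismash --taxon bacteria --genefinding-tool prodigal --cb-knownclusters --output-dir bin01_out bin01.fasta`. Prodigal applies no such RNA filter.
2. Line up the clusters by protein similarity and gene order. Add your pipeline's locus tags by position and strand, marking disagreements.
3. Search for each seemingly missing protein with tblastn, including the unbinned contigs, and examine the space between its usual neighbours.
4. If Prokka shows just a tRNA in a space big enough for the gene, rerun it with `--cdsrnaolap` and see whether the gene appears.
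5. Where a contig stops short of the expected site, enter "unresolved".

Only then compare the depths.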